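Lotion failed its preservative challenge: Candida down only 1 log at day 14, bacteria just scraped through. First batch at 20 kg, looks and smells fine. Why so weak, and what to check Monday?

My best bet is too little free preservative in the water phase, since both yeast and bacteria struggled. The likeliest reasons are pH too high for an organic acid system, a dosing or mixing fault at 20 kg, or preservative held by the oil and emulsifier. It may also lack antifungal strength, as phenoxyethanol alone often does.

On Monday, hold the batch and measure pH first. Benzoate and sorbate work best at about 5 or below, so adjust if needed. Then check the record for actual weights, addition temperature and mixing time. Larger batches cool slowly, so add heat-sensitive preservatives below 40°C. Confirm the test lab's inoculum and criteria too, since 1 log for Candida at day 14 meets some standards.

Send top, middle and bottom samples for preservative assay, alongside a lab batch. Low results suggest underdosing or loss, and uneven ones call for longer mixing. Correct levels at the right pH point to the formula, because the assay also counts trapped preservative.

Meanwhile, make small batches with corrected pH, with preservative near the top of its permitted range, and with 0.3 to 0.5% caprylyl glycol, adding these after emulsification. Screen against Candida, then fully challenge the best. If none passes comfortably, change the preservative system.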